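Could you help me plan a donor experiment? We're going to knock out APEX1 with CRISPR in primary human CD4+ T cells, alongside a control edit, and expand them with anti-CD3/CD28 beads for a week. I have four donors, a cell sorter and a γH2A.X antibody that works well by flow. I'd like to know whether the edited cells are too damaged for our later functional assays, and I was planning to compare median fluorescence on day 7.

Base that decision on lesions and cell death, since a dim stain wouldn't clear your cells. Healthy dividing mouse CD4+ cells are bright for γH2A.X, and Apex1 deletion can lower the signal in lymph nodes while abasic sites and apoptosis rise. Labs disagree on the direction, and it isn't established in human cultures, so test it in yours.

1. Add a division dye before stimulation, and keep some unstimulated cells as a baseline.
2. Sort each donor's knockout and control cells into 0, 1–2 and more than 2 divisions. Quantify abasic sites in their DNA with an aldehyde-reactive probe.
3. Stain unsorted aliquots for annexin V and cleaved caspase-3.
4. On days 2 and 7, compare γH2A.X in live cells, first overall and then at equal division number and DNA content.

If knockouts are at least as bright overall, the mouse pattern doesn't apply to that sample. A deficit that matching removes mainly reflects cycling, while one that remains makes weaker signaling more plausible. Treat cells with excess abasic sites as damaged, however they stain.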